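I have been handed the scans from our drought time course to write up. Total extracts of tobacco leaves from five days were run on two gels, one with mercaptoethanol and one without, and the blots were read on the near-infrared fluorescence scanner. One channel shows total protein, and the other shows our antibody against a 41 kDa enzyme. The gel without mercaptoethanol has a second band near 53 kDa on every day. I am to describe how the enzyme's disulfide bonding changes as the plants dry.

Before calling that band a linked form, I should suspect the Rubisco large subunit. It runs there in bulk and can attract more nonspecific antibody signal without reductant, so the clean reduced gel cannot vouch for specificity. I will overlay the two channels. If the band matches Rubisco in position and shape, I will provisionally count it as background. Evidence for this effect is limited and may not extend to our antibody, so I will also probe unreduced extract from a knockout. If the band persists there, it is not our enzyme.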